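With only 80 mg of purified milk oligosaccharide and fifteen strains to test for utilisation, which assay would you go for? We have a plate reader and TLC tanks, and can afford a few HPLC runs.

I would run a microplate growth assay, then TLC on the spent medium from the same wells, saving HPLC for confirmation. At 0.5% in 200 µL, each well takes 1 mg, so fifteen strains in triplicate use 45 mg. Uninoculated controls, a known utiliser and standards bring that to about 55 mg, leaving enough for repeats.

Dissolve 60 mg in 1.2 mL of water and keep the rest dry. Sterilise it through a small 0.22 µm spin filter to limit losses, and add 20 µL to 180 µL of inoculated sugar-free medium. Use washed cells at a starting OD of about 0.05, ideally from three separate precultures, and give each strain no-sugar and lactose or glucose controls. Read every 30 minutes for 48 hours, extending to 72 for slow growers. Seal the plate and fill the outer wells with water. If your strains are anaerobes and the reader is in air, incubate anaerobically and take endpoint readings.

Rehearse everything with lactose first, so that you find out cheaply whether the medium supports each strain with little background growth.

Afterwards, spin down the cultures, including those that did not grow, and spot 1 µL of supernatant on silica gel 60 beside the uninoculated control, lactose and the relevant monosaccharides. Develop in butanol, acetic acid and water at 2:1:1, then stain with orcinol and sulfuric acid and heat in a fume hood. Growth above the no-sugar control with loss of the substrate spot shows utilisation, whereas new spots without growth suggest cleavage alone. Freeze the remaining supernatants and spend the HPLC runs on the uninoculated control, one clear positive and any ambiguous strains.

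Use the reserve to retest negatives in a second medium with its own controls, since a broth that supports growth on simple sugars can still hide oligosaccharide use in some strains. For gut anaerobes, make yeast-Casitone (YCFA without fatty acids) one of the two. Duplicate 100 µL cultures cost 1 mg per strain. If you have genomes, start with strains encoding the relevant glycosidase with a secretion signal or a matching transporter. Report each result with its medium.

If you need several rounds, 100 µL cultures in half-area plates halve the consumption, though evaporation matters more. For strains that clump or grow heavily without sugar, use 50 µL cultures in tubes and rely on substrate loss by TLC instead of OD.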